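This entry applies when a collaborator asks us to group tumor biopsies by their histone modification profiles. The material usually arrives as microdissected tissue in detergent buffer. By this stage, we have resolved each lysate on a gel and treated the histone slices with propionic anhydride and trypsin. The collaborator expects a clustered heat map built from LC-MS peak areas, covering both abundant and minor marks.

1. Extract with acetonitrile (50%, then 100%), omitting formic acid because it hinders labeling. Concentrate and adjust to 10 µl at pH 8.5.
2. Add 3 µl of fresh **5% (v/v)** phenyl isocyanate in acetonitrile, using the hood because its vapor is toxic. The usual 1%, one-hour treatment under-labels gel extracts and can drop minor marks from the heat map.
3. Allow **90 minutes at 37 °C**. Keep the stronger stock, since time alone is an unproven remedy.
4. Before committing biopsies, search a gel-processed practice sample with the label (+119.0371 Da) set as variable, because this recipe has had little independent validation.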